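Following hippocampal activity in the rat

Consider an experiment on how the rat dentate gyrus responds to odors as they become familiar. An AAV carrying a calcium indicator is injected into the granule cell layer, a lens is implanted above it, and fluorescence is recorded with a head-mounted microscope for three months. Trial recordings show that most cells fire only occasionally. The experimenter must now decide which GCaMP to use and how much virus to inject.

Choose GCaMP6f at the lowest usable dose, even though it misses more small events. Rare firing invites a sensitive, slow indicator, but strong viral expression of GCaMP6s or jGCaMP8s in granule cells can cause generalized seizures, typically six to eight weeks after injection. Comparably delivered GCaMP6f rarely does. Seizure risk should therefore outrank sensitivity. The evidence is limited and comes from mice, so check in rats: follow implanted pilot animals at several dilutions, alongside GFP controls, with 24–48 hours of EEG, EMG and video weekly for all three months.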